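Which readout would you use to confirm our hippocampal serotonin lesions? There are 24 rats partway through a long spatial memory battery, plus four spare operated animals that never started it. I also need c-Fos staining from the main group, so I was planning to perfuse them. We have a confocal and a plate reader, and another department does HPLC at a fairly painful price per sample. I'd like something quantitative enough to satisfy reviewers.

I'd use serotonin transporter (SERT) immunofluorescence and measure fiber density on the confocal. It works in the same perfused brains as your c-Fos, gives you a value for every rat, and is a well-accepted lesion check.

1. Perfuse one or two lesioned spares now to optimize the staining and get an early look at the lesion. Include sham or intact tissue, since failed staining looks like an excellent lesion.
2. Perfuse the main group with 4% PFA about 90 minutes after the final task for c-Fos. Postfix overnight, sink in 30% sucrose, and cut 40 micron sections in six series, keeping extras in cryoprotectant at minus 20.
3. Stain one series free-floating with a rat-validated SERT antibody, titrated around the supplier's dilution, for 24 to 48 hours at 4°C in 0.3% Triton and normal serum. Put shams and lesions in every batch.
4. Take matched z-stacks at 40x in CA1, CA3 and dentate gyrus, using three or four sections each from dorsal and ventral hippocampus. Set the imaging parameters on a sham and leave them fixed. Sample the same layers each time, because innervation varies sharply between them.
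5. Measure percentage area covered by fibers in Fiji, blind to group and with one thresholding rule. Report each rat as a percentage of the sham mean, and include overlying cortex to check spread. Set any inclusion cutoff before looking at behavior.

If you infused 5,7-DHT locally, collect all four spares now. That route largely spares the cell bodies, so fibers may regrow over months, though the timing in hippocampus is uncertain. Compare early and final staining, and don't exclude rats solely for normal final density. Ventricular lesions generally last, so a final cutoff suits those.

Describe the result as loss of serotonergic innervation, since you won't have measured transmitter content. If SERT staining is poor, try an antibody against serotonin on another series. If reviewers want more rigor, estimate fiber length stereologically.

HPLC is worth paying for only if you need serotonin concentrations or chemical evidence that noradrenaline was spared. It requires unfixed tissue, so snap-freeze hippocampi from the remaining spares and matched controls, and store them at minus 80 as supporting evidence. I'd skip ELISA, which also needs unfixed tissue and is less convincing.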